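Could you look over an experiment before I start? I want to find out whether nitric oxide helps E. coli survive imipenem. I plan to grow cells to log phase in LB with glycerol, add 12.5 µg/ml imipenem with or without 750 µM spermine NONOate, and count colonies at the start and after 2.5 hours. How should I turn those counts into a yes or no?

A quick "no" from LB could miss strong tolerance. In the E. coli strain where this is known, your dose barely protects in rich broth but saves most cells in minimal glucose medium. Cells in broth probably stay vulnerable by retaining more proton motive force, though fuller growth arrest in minimal medium could also explain it.

Grow and treat a parallel culture in E salts with 0.4% glucose. In each medium, run untreated, donor, imipenem and combined arms, then compare the fractions surviving imipenem with and without donor. Give your answer for each medium by name.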